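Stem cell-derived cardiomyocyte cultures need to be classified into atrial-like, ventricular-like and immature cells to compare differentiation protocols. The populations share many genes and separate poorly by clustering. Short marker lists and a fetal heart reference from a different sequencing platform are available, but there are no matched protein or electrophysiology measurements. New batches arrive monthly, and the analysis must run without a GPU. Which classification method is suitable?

I would use rank-based marker scoring with UCell and fixed thresholds. It runs on a CPU, suits short lists and scores each cell independently, so new batches won't change earlier calls.

First select cardiomyocytes using TNNT2 and ACTN2. Then score atrial identity (NR2F1, NR2F2, KCNA5, KCNJ3) and ventricular identity (MYL2, IRX4, HEY2, MYH7), ideally with 10 to 20 genes each. Avoid leaning on MYL7, MYH6 or NPPA, which young ventricular cells also express. Score maturation separately, including TNNI3 relative to TNNI1, because a cell can be both ventricular-like and immature.

Set a threshold for each list on pooled batches covering all protocols, then freeze them. UCell, Scanpy and Seurat scores have list-specific baselines, so simply taking the highest can push related states into one label. Call a chamber identity when only that chamber's score clearly passes its threshold. Call cells immature when both chamber scores and maturation are low, and leave the rest ambiguous. Check that immature calls aren't simply the shallowest cells.

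If you prefer highest-score labeling, use Adjusted Neighborhood Scoring (ANS), whose expression-matched control genes make lists more comparable. Its scores depend on the cells included, so rescore all batches together each month and expect some earlier calls to change.

SingleR against the fetal reference is a useful cross-check, and the better choice if your markers are poorly detected, although platform and maturity differences can skew it. Logistic regression becomes attractive once you have trusted labels from your own cultures.

Compare proportions and score distributions across at least three independent differentiations per protocol, harvested on the same culture day. A frozen control aliquot in each monthly run will reveal drift. Without functional measurements, report the labels as transcriptional identities.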